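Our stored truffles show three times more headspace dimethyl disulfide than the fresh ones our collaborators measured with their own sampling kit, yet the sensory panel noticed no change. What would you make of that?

My best bet is a sampling difference, since results from two kits aren't directly comparable.

- The kits may recover different amounts. Match sample mass, temperature and timing, and share a calibration standard.
- Your sampling may create dimethyl disulfide, because methanethiol oxidizes on carbon sorbents and hot metal. Steel-cored probes, with or without carbon, may lose methanethiol and inflate polysulfides, though this varies between labs. Run methanethiol alone, and if disulfide appears, use inert surfaces, cooler desorption and prompt analysis. Thin-film SPME plus a glass-jacketed PDMS stir bar is one option, checked the same way.
- The difference may be real, from storage or variation between truffles, but masked by stronger odorants.

The quickest check is to split one truffle and sample it with both kits in triplicate. If the gap persists, it's the method. If it disappears, follow one batch through storage with one kit, adding a triangle test by smell. Until then, I wouldn't report a storage effect.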